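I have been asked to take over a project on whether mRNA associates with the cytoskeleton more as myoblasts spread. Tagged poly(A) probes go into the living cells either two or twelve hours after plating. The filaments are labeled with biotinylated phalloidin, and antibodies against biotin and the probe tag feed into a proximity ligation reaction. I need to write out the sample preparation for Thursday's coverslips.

Is there any reason to depart from paraformaldehyde? With probes hybridized in live cells, the protein determines the fixative, and for antibody-detected vimentin, paraformaldehyde can lower ligation signal despite normal staining. My target, though, is F-actin detected through phalloidin. Methanol disrupts phalloidin binding, so the customary fixative is right. I will allow 15 minutes of recovery in growth medium, fix in 1% paraformaldehyde in PBS for 10 minutes, and permeabilize in 0.2% Triton X-100 for 5 minutes. Then I will compare puncta per RNA probe volume between the two times.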